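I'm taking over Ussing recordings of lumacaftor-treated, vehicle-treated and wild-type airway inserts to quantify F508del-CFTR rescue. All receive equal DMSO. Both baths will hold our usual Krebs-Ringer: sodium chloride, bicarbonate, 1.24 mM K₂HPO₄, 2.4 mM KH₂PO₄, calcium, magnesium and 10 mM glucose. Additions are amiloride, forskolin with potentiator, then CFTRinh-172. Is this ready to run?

Solvent effects come to mind first, but DMSO is matched throughout. I am, though, moving cells into a sparse solution, where a missing nutrient can pass for a biological result. Early-weaned mouse pups fed only recovery gel seem stressed by maternal separation when they are possibly just malnourished.

For that to happen here, the bath must lack something. Without phosphate, lumacaftor-rescued current drops about 2.5- to 4-fold while wild-type stays put, so percent rescue reads low. Removing apical sodium also cancels phosphate's benefit.

But our recipe totals about 3.6 mM phosphate, with sodium on both sides, and amiloride blocks sodium channels without removing the ion. Both requirements are met. I'll run it as written and report inhibitor-sensitive current as a percentage of wild-type, with vehicle alongside.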